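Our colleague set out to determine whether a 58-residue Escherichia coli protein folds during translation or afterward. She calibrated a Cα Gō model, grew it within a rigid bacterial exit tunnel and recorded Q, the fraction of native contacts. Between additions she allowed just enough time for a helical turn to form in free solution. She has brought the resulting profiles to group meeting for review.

Rerun with a tenfold longer wait between residues before interpreting these profiles. The present wait covers local folding but ignores outward diffusion. A chain that cannot vacate the tunnel fast enough seems to jam together, gaining contacts that could be mistaken for cotranslational folding.

Compare the two mean Q profiles point by point, estimating errors from 30 to 50 independent runs each. Extend the wait until a further tenfold increase changes nothing beyond those errors. This bias is sparsely documented, so only that check will reveal its size here.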